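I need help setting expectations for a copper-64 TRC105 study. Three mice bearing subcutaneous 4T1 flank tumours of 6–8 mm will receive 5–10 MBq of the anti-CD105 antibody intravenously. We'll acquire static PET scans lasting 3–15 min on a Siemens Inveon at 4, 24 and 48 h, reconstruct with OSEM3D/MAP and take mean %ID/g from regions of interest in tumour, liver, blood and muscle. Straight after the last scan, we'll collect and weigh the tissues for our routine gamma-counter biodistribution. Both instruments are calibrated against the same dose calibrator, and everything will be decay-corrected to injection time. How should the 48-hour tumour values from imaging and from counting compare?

PET estimates activity per volume, while the gamma counter measures activity in a weighed piece of tissue. Soft tissue has a density close to 1 g/mL, so the two should give nearly the same %ID/g. Your shared calibration and decay correction remove the main sources of systematic disagreement, and antibody distribution will barely change between the last scan and dissection.

The remaining question is whether the scanner blurs too much signal out of the tumour. The Inveon resolves roughly 1.5 mm, and copper-64 emits low-energy positrons that add little blur. A 6–8 mm tumour is therefore about four to five resolution widths across, and OSEM3D/MAP helps preserve its contrast. Losses are confined mainly to the rim, lowering the mean by roughly 10–20% for a region following the tumour edge and less for one drawn just inside it. They would become serious for a lesion of 2–3 mm. Spill-in should also be minor, because a subcutaneous flank tumour is bordered mostly by air and low-uptake muscle and is normally well separated from the liver.

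With a 12.7-hour half-life, about 7% of the activity remains at 48 hours, or roughly 0.4–0.7 MBq before excretion. That is enough for a stable tumour mean using the longer end of your scan times.

You should therefore expect the 48-hour tumour values to agree well, generally within about 10–20%, with PET tending to be a little lower. For example, a tumour counted at 10 %ID/g would probably read about 8–10 %ID/g on the image. Draw the regions consistently and report the paired values for each of the three mice. A gap of that size is normal, and both methods should support the same conclusion about tumour uptake.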